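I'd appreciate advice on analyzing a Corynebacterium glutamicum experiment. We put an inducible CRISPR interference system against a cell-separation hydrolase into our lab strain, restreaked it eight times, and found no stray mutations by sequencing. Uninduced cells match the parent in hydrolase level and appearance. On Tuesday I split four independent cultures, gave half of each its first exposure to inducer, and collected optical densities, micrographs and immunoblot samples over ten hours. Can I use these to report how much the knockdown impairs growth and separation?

Yes, a standard paired comparison will do. Restreaking becomes a concern when cells are propagated while lacking a separation enzyme, because they may adapt and look much healthier without any detectable mutation. Your cells had normal hydrolase levels through all eight streaks and first lost expression on Tuesday. You have recorded their initial response, so you need neither a rebuilt strain nor a comparison across passages.

Use the immunoblots to establish how far and how quickly the protein fell. For each culture, fit the logarithm of optical density against time during exponential growth, and compare the induced half with its uninduced partner. Bear in mind that clustering can alter optical density.

At each time point, score cells per group in randomly selected fields with the sample labels hidden, including large clumps. Plot the distributions and summarize the paired differences, treating the four cultures as your replicates. Report the outcome as the effect of a ten-hour knockdown, alongside the amount of protein remaining, since residual enzyme may still support some separation.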